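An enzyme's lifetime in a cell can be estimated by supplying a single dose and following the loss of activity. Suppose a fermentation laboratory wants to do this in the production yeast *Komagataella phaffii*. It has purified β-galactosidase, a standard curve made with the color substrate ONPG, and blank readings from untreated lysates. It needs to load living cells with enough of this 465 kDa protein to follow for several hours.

Activity delivered by the cell-penetrating peptide reagent Xfect depends little on whether the wall is present, at least in *Saccharomyces cerevisiae* and *Candida utilis*. Making spheroplasts to admit a large enzyme therefore adds work and weakens cells for no established gain. Suspension buffer matters most, and culture age also counts. In *C. utilis*, choosing both well can more than double the activity. These conditions are only starting points for *K. phaffii*, so the procedure includes its own check.

1. Grow cells in YPD and harvest them in early log phase, below an OD600 of 1. Dilute and regrow any culture that overshoots. Prepare a separate mid-log culture for comparison.
2. Wash the intact cells and suspend them at about 4 × 10⁷ per mL in 10 mM MES, pH 6.0, without added salt. Prepare matching suspensions in PBS.
3. Combine 4–5 µg of enzyme per reaction with Xfect for 30 minutes at room temperature. Also prepare enzyme without peptide.
4. Incubate the mixtures with cells for about an hour at 20–37°C, then wash with PBS. Give cells destined for the time course 30 minutes in YPD at 30°C to recover.
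5. Strip surface enzyme from each assay sample with 1% trypsin in PBS for five minutes at 37°C. Wash, lyse and add ONPG.
6. Calculate OD420/(minutes × assay volume in mL × OD600), apply the standard curve, and compare with the peptide-free control. Assay free enzyme in each buffer to reveal direct effects on activity.
7. Rinse separate cells briefly in 50 mM citrate, pH 4.0, and return them immediately to PBS. Image them with a permeant fluorogenic substrate, titrated to avoid saturation. The rim should fade while the interior stays bright.

Use the best buffer and harvest point for the time course. Interior enzyme may still be in endosomes, so establish its location before calling the result a cytosolic lifetime.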